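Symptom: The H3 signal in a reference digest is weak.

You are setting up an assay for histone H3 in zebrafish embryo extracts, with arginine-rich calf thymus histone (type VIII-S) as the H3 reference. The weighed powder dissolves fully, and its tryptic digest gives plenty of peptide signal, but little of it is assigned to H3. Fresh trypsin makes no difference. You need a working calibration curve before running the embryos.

Replace the calibrant with recombinant or individually purified H3. Your digest may be fine, because type VIII-S should be expected to yield mainly H4 and H2 variants, with little H3. "Arginine-rich" describes H4 too, and core histones co-purify. Calibrating against the whole powder inflates the assigned H3 amount by 1/f, where f is its H3 mass fraction. If f were 0.2, your embryo values would be five times too high.

You can keep the bottle as a general reference, dispensed by mass and recorded as mixed core histones with its lot number. Characterize it by LC-MS/MS, searching for all bovine histones, grouping variants by family and counting shared peptides once. Trypsin cuts H3 into short pieces that can be missed, so confirm the proportions by 15% SDS-PAGE or quantitative immunoblotting against purified standards. A fibrin clotting test is no substitute, since effects on turbidity and fiber thickness are too inconsistent to identify a fraction.

The expected composition rests on limited evidence, so give your own lot's measurements priority.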